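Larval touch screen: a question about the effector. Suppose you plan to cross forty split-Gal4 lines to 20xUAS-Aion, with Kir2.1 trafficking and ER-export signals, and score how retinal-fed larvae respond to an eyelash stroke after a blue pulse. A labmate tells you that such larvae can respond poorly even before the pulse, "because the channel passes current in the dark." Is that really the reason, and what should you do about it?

**Cause.** Dark leak is only one possibility. Protein overload and accidental opening by stray or assay light are others. Strong expression of this construct can impair larval behavior before activation, and the effect depends on expression level, but the mechanism is unknown. It occurs in a nociceptive circuit, which is reason enough to check your touch lines. Scoring only after blue light could credit acute silencing with a defect that was already there.

**Prevention.** Build the screen on 5xUAS-Aion, which is enough to silence.

**Diagnosis and remedy.**

1. For each driver, score retinal-fed larvae that have had no blue pulse alongside driver-only and effector-only larvae.
2. If they differ, exclude stray light, including any from the microscope lamp. Close Aion with 595 nm light at 7 mW/cm², and score again.
3. If touch responses recover, improve your light control.
4. If they stay abnormal, try lower expression and repeat the comparison.

Keep the crosses whose baselines match the controls, and call a hit when opening Aion changes the touch response and closing it restores the response.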